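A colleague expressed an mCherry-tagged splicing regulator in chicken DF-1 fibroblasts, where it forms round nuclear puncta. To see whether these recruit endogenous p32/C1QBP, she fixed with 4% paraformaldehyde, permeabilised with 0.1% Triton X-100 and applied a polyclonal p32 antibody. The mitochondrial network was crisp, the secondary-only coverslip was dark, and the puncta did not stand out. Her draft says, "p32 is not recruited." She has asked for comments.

Most people would first stain with anti-mCherry to show that antibodies can enter the puncta. That could give false reassurance, because mCherry may be accessible while p32 epitopes are hidden. Nor do the mitochondria settle it. A p32 antibody can label mitochondria, nucleoplasm and cytoplasmic clumps and still miss nuclear puncta containing p32.

She needs to try her own antibody on puncta where p32 is independently visible.

She should put GFP on the N terminus of p32 lacking roughly its first 75 residues, checking that the antibody's epitopes remain. The deletion matters because full-length p32 is expected to go to mitochondria. The next run should include cells expressing this fusion alone and cells coexpressing the splicing regulator, beside her experimental coverslips and usual controls. She should use the same p32 antibody and protocol, with a far-red secondary throughout.

She should then outline puncta using GFP, noting which contain mCherry. After subtracting background, she should divide punctum intensity by neighbouring nucleoplasmic intensity in both the GFP and antibody channels. Diffuse or cytoplasmic fusion must stain in those same cells, or the antibody may simply not recognise the construct. Weak expressers belong in the analysis, and endogenous p32 needs its own exposure because it may be much dimmer.

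The outcome determines her wording. If the antibody follows GFP within the regulator's puncta, she can write "no detectable enrichment". If GFP is concentrated but staining is flat, she must write "recruitment undetermined". She could then change fixation, permeabilisation or antibody and rerun the control, or tag the native gene, although none is a proven cure. If the fusion stays outside those puncta, her antibody is still unvalidated there.

Seeing the overexpressed fragment in puncta would establish neither binding nor endogenous recruitment. The evidence for this blind spot is narrow and its cause unsettled, so she should test for it without assuming it.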